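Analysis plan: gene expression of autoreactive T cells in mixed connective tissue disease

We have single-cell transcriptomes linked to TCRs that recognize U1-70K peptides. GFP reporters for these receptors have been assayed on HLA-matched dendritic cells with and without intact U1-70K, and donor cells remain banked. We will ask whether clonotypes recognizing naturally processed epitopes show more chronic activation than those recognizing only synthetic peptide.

Groups will not be assigned by fold change. Dendritic cells express U1-70K, so receptors recognizing their own supply could be misfiled as peptide-only, blurring the comparison.

We will first measure unloaded GFP positivity with isotype minus that with HLA blockade (10 µg/mL each). Clonotypes exceeding replicate and irrelevant-TCR noise will be retested on monocytes, joining the processed group if loading gives a blockable increase. Otherwise they will remain unresolved.

Such cases have unknown frequency, and calling their ligand endogenous U1-70K will require knockdown and further donors sharing only the restricting allele.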